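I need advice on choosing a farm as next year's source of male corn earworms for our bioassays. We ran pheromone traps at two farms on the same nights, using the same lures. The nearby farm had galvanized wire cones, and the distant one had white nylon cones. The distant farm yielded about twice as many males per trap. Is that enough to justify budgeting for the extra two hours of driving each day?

Hold off, because trap visibility alone could produce that gap. Males apparently home in on brightness against vegetation as well as odor, which handicaps gray wire. Wrap your wire cones and their collectors in white cheesecloth, leaving the openings free, and run these identical traps at both farms before choosing. At the nearby farm, also rotate several wrapped and bare pairs nightly, since the boost ranges from modest to severalfold. Base your budget on the wrapped counts. If the nearby farm then meets your needs, you can skip the drive.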